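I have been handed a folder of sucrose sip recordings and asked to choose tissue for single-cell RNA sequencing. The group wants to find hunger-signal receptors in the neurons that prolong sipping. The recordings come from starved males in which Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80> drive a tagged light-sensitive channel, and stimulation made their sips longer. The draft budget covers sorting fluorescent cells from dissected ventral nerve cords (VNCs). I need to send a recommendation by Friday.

These recordings arise when Flp removes Gal80 in tsh-LexA cells, freeing Trh-Gal4 to express the channel wherever the patterns overlap. That overlap lies mostly in the VNC, but it can include a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The light would have reached them too.

So for now I can attribute the longer sips only to the three groups combined. The SEL cells concern me most, because their position matches sugar-responsive neurons. That is only an anatomical hint, but if they cause the phenotype, sequencing cords would discard the very cells we want. We would still get a plausible receptor list and never notice.

First I will image the channel tag with a serotonin co-stain in several males of this genotype and tally both clusters. If they are labeled, I will request selective SEL activation or a repeat with brain expression verifiably removed. I can endorse cords alone if long sips survive that removal. If sequencing cannot wait, I will recommend collecting brains and cords as separate samples.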